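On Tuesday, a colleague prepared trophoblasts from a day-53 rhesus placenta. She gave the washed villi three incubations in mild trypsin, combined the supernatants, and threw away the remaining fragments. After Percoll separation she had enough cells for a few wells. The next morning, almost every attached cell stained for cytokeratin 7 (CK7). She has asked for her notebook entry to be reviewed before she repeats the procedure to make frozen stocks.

The most important change is to keep digesting, because the discarded fragments probably held her best cells. At this age, the first three digests tend to give debris and a few cells that attach and freeze poorly. Later digests can give many more trophoblasts. Stopping early seems a sensible guard against stroma, but little stroma need remain after Percoll and plating.

Her stain does not settle the matter. Roughly half of an early pool may express vimentin along with CK7, and the identity of those cells is unknown.

Next time, she should proceed as follows.

1. Digest minced, washed villi at 37 °C for 10 minutes in 0.1% trypsin, then for 10 minutes in 0.2%, both without agitation.
2. Digest for 30 minutes in 0.2% trypsin with agitation. Reserve these first three harvests for comparison only.
3. Repeat that 30-minute digestion five times. After each, let the fragments settle, draw off the supernatant, and add serum to 10% to stop the enzyme.
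4. Pellet and combine harvests 4–8, then filter through gauze and nylon mesh.
5. Spin for 20 minutes on a 30%/65% Percoll step gradient and wash the interface cells. Plate on collagen or freeze in 10% DMSO.
6. Culture a sample of each pool, processed alike, for 24 hours. Co-stain CK7, vimentin and nuclei, and count 100–200 cells per field.
7. Subtract double-positive cells from CK7-positive cells, divide by total nuclei, and multiply by 100. Aim for 90% or better.

This schedule rests on one laboratory's experience, and round 4 may not be the ideal starting point. Whenever the trypsin lot or timing changes, she should test all eight rounds separately for purity, yield, attachment and recovery after thawing. She should also log cumulative minutes, since stronger opening digests may bring the useful cells out sooner. The signal to stop is a falling yield or an observed rise in vimentin-only cells.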